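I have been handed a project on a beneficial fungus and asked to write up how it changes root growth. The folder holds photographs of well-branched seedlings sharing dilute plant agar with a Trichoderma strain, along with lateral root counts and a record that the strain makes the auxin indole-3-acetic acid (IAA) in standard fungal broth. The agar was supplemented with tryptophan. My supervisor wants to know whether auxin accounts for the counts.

Ordinarily I would reason that producer plus precursor means IAA, but dilute medium can leave production undetectable while roots still branch. I need parallel cultures in rich broth and our liquid plant medium, each with and without 10 mM tryptophan. On stained thin-layer plates, position alone could fool me, since other metabolites travel with IAA. I will also require matching colour, strengthening with tryptophan, and an extract that activates an auxin reporter. Should only broth pass, I will call production in our assay unsupported, without excluding traces or induction by roots.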